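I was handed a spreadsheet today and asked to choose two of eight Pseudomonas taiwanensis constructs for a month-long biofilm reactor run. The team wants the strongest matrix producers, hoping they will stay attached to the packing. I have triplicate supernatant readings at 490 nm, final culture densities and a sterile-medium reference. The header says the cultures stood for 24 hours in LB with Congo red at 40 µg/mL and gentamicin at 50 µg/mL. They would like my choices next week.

My choices depend on missing dye meaning bound dye, and that header makes me doubt it. Gentamicin can precipitate Congo red, which would then pellet with the cells. Roughly 100 µM antibiotic carries enough charge in principle to pair with all of the roughly 60 µM dye. The evidence is only qualitative, so I will incubate and spin sterile dye medium with and without gentamicin, watching for red sediment or lower absorbance.

Could the sterile reference rescue the ranking? I can't count on it. Less soluble dye was available, and each strain may have shifted precipitation differently.

I need a rerun before committing the reactors. I will grow selective overnights, resuspend the pellets in plain LB, and start at matched densities, with no gentamicin in any assay tube, controls included. From the supernatants I will calculate percent bound as 100 × [1 − (sample − dye-free culture)/sterile dye medium], adjusting for biomass. Endpoint counts with and without gentamicin will tell me whether plasmid loss has disadvantaged any construct. Then I can pick two.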